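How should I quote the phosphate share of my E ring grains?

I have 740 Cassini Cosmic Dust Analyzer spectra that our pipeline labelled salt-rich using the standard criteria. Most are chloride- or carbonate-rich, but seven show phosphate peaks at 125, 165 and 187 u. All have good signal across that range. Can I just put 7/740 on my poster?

Best answer: Check what started each recording. Spectra triggered by arriving Na⁺ lack that class-defining line. Chloride and carbonate grains remain recognizable from their clusters, but phosphate grains apparently drop out of the salt-rich class, however good the signal.

If your seven are all impact-triggered while much of the class is not, divide by the impact-triggered salt-rich count alone. Should that be about a third of the class, 7/740 is probably around threefold too low. The mechanism is not directly tested, so crop complete spectra just after Na⁺ and see which still qualify.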